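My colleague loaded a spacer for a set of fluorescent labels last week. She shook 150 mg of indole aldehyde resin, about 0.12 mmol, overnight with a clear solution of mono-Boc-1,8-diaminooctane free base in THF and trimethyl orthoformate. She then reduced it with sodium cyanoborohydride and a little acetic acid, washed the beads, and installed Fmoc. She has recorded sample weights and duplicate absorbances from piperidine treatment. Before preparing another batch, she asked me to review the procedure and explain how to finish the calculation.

The detail that matters is that her amine was a clear solution in the reaction solvent. A long aliphatic spacer on this resin can bring to mind the unprotected ω-amino acids, whose zwitterions dissolve poorly in THF and dichloromethane. For those, one uses 3:2 acetic acid/methanol with a large charge of 3 Å sieves, removed before reduction, because orthoformate gives substantially lower loading in that mixture. Her spacer has no free carboxylic acid and no solubility problem. The preference for sieves cannot be assumed to extend to her conditions, and her routine choice is sound.

She can prepare the next batch in the same way.

1. Swell the beads in dry THF, drain them, and add about 5 equivalents of amine in equal volumes of THF and trimethyl orthoformate. Leave them shaking overnight at room temperature.
2. Introduce about 5 equivalents of NaBH3CN in THF with a little acetic acid, and mix for several hours. Because hydrogen and HCN can form, use a vented vessel in the hood and keep the drainings as cyanide waste.
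3. Wash successively with THF, methanol, dilute DIPEA in DMF, and DMF alone.
4. Apply Fmoc-OSu (3 equivalents) with DIPEA (9 equivalents) in DMF for 2 hours. Remove the excess thoroughly with DMF, methanol and dichloromethane.
5. Dry until the mass stops changing, weigh out two samples, and release their Fmoc into known volumes of piperidine in DMF.
6. Measure each solution at 301 nm against a blank, using a 1 cm path.

For either batch, she should multiply absorbance by the volume in milliliters and the dilution factor, then divide by 7.8 times the sample weight in milligrams. The answer is in mmol/g. Boc keeps the distant nitrogen blocked throughout, so each Fmoc released counts one spacer. She can use each batch's own value to weigh out resin and continue with the labels.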